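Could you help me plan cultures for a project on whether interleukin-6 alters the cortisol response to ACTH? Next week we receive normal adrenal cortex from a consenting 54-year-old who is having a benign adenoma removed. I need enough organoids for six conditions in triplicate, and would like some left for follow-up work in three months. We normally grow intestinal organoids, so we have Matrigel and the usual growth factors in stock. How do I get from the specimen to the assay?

Leave the Matrigel in the freezer and grow these cells in suspension. In domes, adult adrenocortical cells grow adherently and most are lost at passaging. They divide only modestly and make organoids by joining together, which a gel probably hinders.

1. Make 24-well plates low-adhesion with 1.6% Pluronic F-127 in PBS for two hours at room temperature, followed by two PBS washes.
2. Mince the cortex and digest it in 1,000 U/mL collagenase I for 30 minutes at 37°C. Quench with 10% serum and filter at 70 µm.
3. Prepare advanced DMEM/F-12 containing B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Supplement it, in ng/mL, with WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100).
4. Seed about 30,000 cells per well directly in this medium, with no matrix.
5. Feed every three days, taking care to keep the aggregates. You should see floating organoids within a week. If cells spread on the plastic, suspect the coating.
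6. At each passage, divide cells recovered by cells seeded, and let that figure guide your split ratio and timing.
7. Before adding interleukin-6, confirm that ACTH raises cortisol. Look for abundant lipid droplets, NR5A1 and CYP11B1 in most cells, SULT2A1 in few and CHGA in almost none.

Start enough wells to supply all eighteen assay wells by passage three, because expansion then drops sharply. Organoids may still look healthy at three months, but you should arrange fresh tissue if the follow-up requires more cells.

Your findings will apply to fasciculata-like cells without normal zonation or a medulla. Support for suspension comes from one laboratory, and other matrices might work. If your assay needs one, try it on spare cells and compare recovery after passaging.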